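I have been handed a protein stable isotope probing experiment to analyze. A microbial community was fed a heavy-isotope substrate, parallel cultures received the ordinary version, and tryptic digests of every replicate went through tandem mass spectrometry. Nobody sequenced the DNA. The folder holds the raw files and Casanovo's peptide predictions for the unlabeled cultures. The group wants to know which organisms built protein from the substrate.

My habit would be to search against every prediction and trust false discovery control, but decoys do not catch nearly correct sequences. Some predictions are same-mass variants of real peptides, fitted to these very spectra, and can outscore the truth. The label then goes to the wrong taxon or none. Deleting that hit later won't bring the right one back.

So I need to remove those competitors first. I'll pool the predictions, keep scores above 0.99, search with cleavage disabled at a 1% false discovery rate, and quantify incorporation in MetaProSIP. Some true sequences will go, but I may free more than I lose.

Support for that cutoff comes only from defined or enriched communities, so I'll run complete searches at several values and inspect which spectra change assignment. The winner is whichever gives the most labeled peptides that occur in at least two samples and match plausible reference proteins. Then I can assign taxa by lowest common ancestor, treating leucine and isoleucine alike and requiring three replicated peptides each.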